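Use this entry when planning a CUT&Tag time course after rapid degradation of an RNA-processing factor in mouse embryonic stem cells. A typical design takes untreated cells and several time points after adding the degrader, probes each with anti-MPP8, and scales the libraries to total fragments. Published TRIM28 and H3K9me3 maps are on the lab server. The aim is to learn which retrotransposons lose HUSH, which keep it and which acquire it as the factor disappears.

MPP8 is a shared subunit, so a time course of MPP8 is not necessarily a time course of HUSH. In mouse stem cells with WDR82 knocked out, its ChIP-seq signal per total reads goes up at HUSH-bound IAPEz elements as the defining subunit TASOR comes off. This is established for that knockout in one line, and your degron may or may not reproduce it.

1. Profile TASOR beside MPP8 in untreated cells and at every time point. This is the step that decides the result, because HUSH gain, retention and loss are all read from TASOR.

2. Use a tag on endogenous TASOR, as antibodies against the protein are problematic.

3. Fix the target set from sites with both subunits in untreated cells. H3K9me3 is a poor guide, being absent from most TASOR peaks and present at many MPP8-only sites. A good target set does not replace step 1, since the IAPEz elements that mislead are true targets.

4. Draw separate curves for LINE-1s and LTRs. After WDR82 loss, MPP8 falls with TASOR at HUSH-bound LINE-1s, and averaging that with a rise at LTRs can hide both changes.

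5. Call an MPP8 increase relative unless the run has a calibration such as a spike-in. Fragments lost from some sites enlarge the share of the others.

6. Mark sites that overlap TRIM28, because the rising MPP8 sites in the knockout coincide with it. Use the overlap as a warning only, since it cannot recover HUSH occupancy.

7. Test your own line by TASOR and MPP8 ChIP-qPCR on the same chromatin. Amplify a few HUSH-bound LTRs with locus-specific primers, and compare treated and untreated cells as percent input. Falling TASOR with level or rising MPP8 shows that MPP8 misreports the complex there.

For any time point lacking TASOR, present the MPP8 signal under its own name and withhold the HUSH assignment at LTRs and TRIM28-bound sites.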